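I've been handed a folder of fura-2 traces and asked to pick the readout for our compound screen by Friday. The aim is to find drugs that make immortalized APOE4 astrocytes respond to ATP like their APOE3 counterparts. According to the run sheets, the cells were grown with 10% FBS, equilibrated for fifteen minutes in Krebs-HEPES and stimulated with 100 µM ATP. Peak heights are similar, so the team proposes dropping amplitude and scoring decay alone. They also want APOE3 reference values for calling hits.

Those fifteen minutes in Krebs-HEPES catch my eye, because the buffer has no serum. It takes only 2-5 minutes of withdrawal for APOE3 peaks to reach APOE4 height. Our reference cells may therefore be responding about 2.5 times as strongly as they would in serum. Decay differences persist in saline, which would explain why only that readout looks useful. If I set targets from this folder, we could discard a large phenotype and miss the compounds that correct it.

I can't fix that by rescaling the old traces, so I need new recordings.

1. I'll reserve one FBS lot and add it at 10% to phenol-red-free DMEM, buffered to pH 7.4 with HEPES.
2. Loaded cells will get three washes and 20-30 minutes in that medium to de-esterify the dye and recover.
3. I'll collect baselines at 37°C and deliver 100 µM ATP, with serum in every perfusion line.
4. Sister coverslips will spend five minutes in saline or medium with lipoprotein-deficient serum. Some will then get five minutes in complete serum before stimulation.
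5. From background-corrected F340/F380, I'll extract the resting value, the peak rise and the fraction remaining at 20 seconds. I need at least three passages to test genotype against medium as an interaction, followed by a repeat with another lot.

The basis for this is narrow, just one pair of lines, so I want to see our own APOE3 peaks rise reversibly while APOE4 holds steady. If they stay equal, I'll inspect the baths and dye saturation before abandoning amplitude.

If the gap appears, amplitude stays in, and compounds get diluted in serum-containing medium. I'll score rescue as (APOE4 vehicle peak − treated peak)/(APOE4 vehicle peak − APOE3 vehicle peak). Serum isn't brain fluid, so follow-up in primary cells will need both baths and both sexes. On Friday I'll present this plan and explain why the thresholds must wait.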